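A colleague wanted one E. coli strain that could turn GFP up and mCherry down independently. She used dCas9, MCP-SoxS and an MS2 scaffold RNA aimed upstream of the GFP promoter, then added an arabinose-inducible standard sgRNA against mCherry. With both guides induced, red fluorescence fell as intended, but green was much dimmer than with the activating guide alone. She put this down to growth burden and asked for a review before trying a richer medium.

Richer medium is unlikely to help, because the guide design is the first suspect. Both RNAs need the same dCas9, and a plain sgRNA appears to capture it better than an MS2 scaffold RNA does. It can therefore remove much of the activation without binding any DNA.

She should move the mCherry spacer onto the activator's scaffold, for example b2 with one 3′ MS2 hairpin. Position then determines function. A guide about 81 bases upstream of the transcription start activates, while one downstream of the promoter represses even though it recruits SoxS. She should supply enough MCP-SoxS for both guides and keep their expression moderate and their leak low.

The affinity difference is inferred, and results vary between laboratories, so she needs her own check. She should read both colours with neither guide, each alone and both induced, confirming that mCherry is still repressed. She should then repeat this with a repressing guide that has no binding site. If inducing it dims GFP, she should reduce its expression while keeping repression adequate.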